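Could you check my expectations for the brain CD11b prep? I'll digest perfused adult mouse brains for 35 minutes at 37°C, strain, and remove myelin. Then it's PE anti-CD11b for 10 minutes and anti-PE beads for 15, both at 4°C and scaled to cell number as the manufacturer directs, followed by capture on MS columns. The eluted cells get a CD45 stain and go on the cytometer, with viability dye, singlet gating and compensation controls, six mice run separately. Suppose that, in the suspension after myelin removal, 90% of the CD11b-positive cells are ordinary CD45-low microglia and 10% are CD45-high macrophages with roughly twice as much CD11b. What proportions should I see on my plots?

You should see about 90% CD45-low microglia and 10% CD45-high macrophages among live CD11b-positive singlets, with the macrophages roughly twice as bright in PE.

Would the column favour those brighter cells? It would if microglia barely bound enough beads to stick, but they carry abundant CD11b, and your reagents are scaled to cell number. Both populations should be comfortably above the retention threshold, where twice the beads adds little. Even if, for illustration, you retained 95% of macrophages and only 80% of microglia, the macrophage share would rise to just 12%. So expect your six mice to scatter by a few points around 90:10.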